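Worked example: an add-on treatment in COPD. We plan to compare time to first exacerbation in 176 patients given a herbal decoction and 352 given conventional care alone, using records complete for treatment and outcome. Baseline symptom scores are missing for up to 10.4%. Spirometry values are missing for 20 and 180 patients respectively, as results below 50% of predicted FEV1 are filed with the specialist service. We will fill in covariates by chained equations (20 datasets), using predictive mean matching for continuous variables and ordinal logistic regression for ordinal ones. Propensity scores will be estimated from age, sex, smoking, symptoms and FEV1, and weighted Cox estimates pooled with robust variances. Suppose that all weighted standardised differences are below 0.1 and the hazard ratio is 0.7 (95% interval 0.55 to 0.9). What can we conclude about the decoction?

The reason your spirometry is missing matters a great deal here. Results below 50% of predicted are filed elsewhere, so the gaps identify patients with severe obstruction. If that accounts for essentially all of them, about 11% of recipients (20 of 176) have severe disease, against 51% of comparators (180 of 352). The comparators would be expected to exacerbate sooner whatever the decoction does.

Chained equations, as planned, assume that missing values resemble observed ones given the other variables. Here they are missing because of their own value. Predictive mean matching borrows values from observed patients, so everyone whose true FEV1 is below 50% will be assigned a value of at least 50%, in all 20 datasets. The propensity model then balances those incorrect values, and standardised differences below 0.1 give false reassurance. Symptoms will recover some of the severity difference, but they track FEV1 too loosely to remove it. The modest gaps in symptom scores are a much smaller concern.

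Could the hidden imbalance be large enough? As a rough illustration, if severe obstruction doubles the exacerbation hazard, an inert decoction would give a ratio of about 1.11/1.51, or 0.74, before any help from the other covariates. That is nearly your whole effect. The confidence interval and robust variances do not account for this bias.

You therefore cannot conclude that the decoction delays exacerbations. Much or all of the 0.7 could reflect milder disease among recipients, and proper adjustment will probably move it towards 1. Retrieve the specialist results and refit the weights, checking overlap, since only about 20 recipients have severe disease. Failing that, confirm that missingness means FEV1 below 50%, include it as a severity category, and try imputations constrained below that limit. You can also compare the 156 recipients and 172 comparators with recorded spirometry, limiting that conclusion to patients with FEV1 of at least 50%.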